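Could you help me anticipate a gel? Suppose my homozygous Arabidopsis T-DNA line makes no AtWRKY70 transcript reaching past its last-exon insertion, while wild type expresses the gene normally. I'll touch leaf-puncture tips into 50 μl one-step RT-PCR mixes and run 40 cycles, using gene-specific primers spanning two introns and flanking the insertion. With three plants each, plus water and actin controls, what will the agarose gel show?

RT-PCR needs a continuous template joining both primer sites, and spanning two introns makes the spliced product shorter than the genomic one. Forty cycles on crude material can produce stray bands, but one would have to match the predicted size by chance to mislead you. That is unlikely with gene-specific primers, and it should appear in both genotypes.

Expect the spliced AtWRKY70 band in all three wild types and none of the three mutants. Wild types may also show a larger genomic band, which the mutants will lack because the T-DNA makes that interval too long to amplify. All six plants should give actin, and water should be blank apart from possible primer dimers.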